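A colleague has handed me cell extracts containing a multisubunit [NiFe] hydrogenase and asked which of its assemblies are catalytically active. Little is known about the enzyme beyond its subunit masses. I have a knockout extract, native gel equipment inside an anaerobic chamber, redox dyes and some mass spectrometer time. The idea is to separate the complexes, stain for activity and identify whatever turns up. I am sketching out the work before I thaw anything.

I can only identify what stains, so the gas over the gel is my main decision. Leaving a dish open in the chamber would be easy, but a few percent hydrogen gives about a thirtieth of the dissolved substrate that pure gas does. Hydrogen also helps oxidized enzyme recover. Some forms cope with scarcity, while others, even dominant ones, may show nothing.

After a chilled, anoxic Blue Native run with equal loads, I will therefore close the gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. I will flush it with pure H2 where the exhaust is safely vented, hold it under that gas, and take photographs until the pattern stops gaining bands. This advice rests on a single enzyme, so a twin gel in chamber gas, matched for load, dye and time, will test it on mine.

Then I will excise all bands that the knockout lacks and compare their apparent masses with subunit sums. My report will describe forms that can be active, since physiological questions need lower pressures.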